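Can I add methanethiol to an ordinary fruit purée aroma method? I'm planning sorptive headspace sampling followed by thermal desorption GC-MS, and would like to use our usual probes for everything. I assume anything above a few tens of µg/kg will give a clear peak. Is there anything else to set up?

Don't count on that peak. In spiked mango purée, steel-cored HiSorb probes can show nothing even at hundreds of µg/kg, while thin-film SPME combined with a single glass-jacketed PDMS stir bar works to about 5 µg/kg. Experience is mixed across labs, and your fruit or probe may behave differently. Try both samplers in triplicate on plain purée and on 10 and 100 µg/kg spikes of methanethiol by itself, extracting for 150 minutes at 40 °C. Use the combination unless your probe recovers the thiol without extra polysulfides.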